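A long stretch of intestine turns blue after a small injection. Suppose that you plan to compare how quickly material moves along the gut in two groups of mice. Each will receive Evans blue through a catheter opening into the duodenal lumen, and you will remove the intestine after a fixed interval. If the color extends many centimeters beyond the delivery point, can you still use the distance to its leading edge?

Rejecting these animals for excessive dye spread would throw away valid measurements. The long blue stretch is what a transit assay is supposed to produce.

Wide spread is a fault when Evans blue is injected under the serosa of mouse intestine to find the lymph node serving a single segment. There, the color extends along the wall, lymphatics and nodes until the segment cannot be cleanly matched to its node. Your catheter opens into the lumen. The dye therefore travels with the gut contents, there is no deposit in the wall, and no node is being assigned. Its movement away from the delivery point is the quantity you want.

Keep the Evans blue and carry out the assay in the ordinary way. At the scheduled time, euthanize the mouse, remove the small intestine and lay it straight without stretching it. Measure from the pylorus to the leading edge of the blue, divide by the length from pylorus to caecum, and multiply by 100. Compare that percentage between your two groups.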